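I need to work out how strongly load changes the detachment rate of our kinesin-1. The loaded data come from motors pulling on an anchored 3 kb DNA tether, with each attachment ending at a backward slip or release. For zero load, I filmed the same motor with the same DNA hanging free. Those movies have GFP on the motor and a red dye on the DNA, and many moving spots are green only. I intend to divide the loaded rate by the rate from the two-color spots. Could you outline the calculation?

Settle the denominator first, because the free-DNA rate may be too low. Although the DNA adds negligible drag, it diffuses slowly enough that a detached motor can probably rebind between frames. Runs then merge, and their mean can rise by a third to a half. Your taut tether instead exposes detachments as slips, so the two assays count different events.

1. Fit the green-only and two-color runs separately with the same minimum duration. For exponential data, τ is the mean duration minus that minimum.
2. Bootstrap R = τ_cargo/τ_bare. The implied probability that DNA turns an escape into a hidden rebinding is p = 1 − 1/R.
3. Calculate the fold change in detachment rate as τ_bare/τ_loaded, and show τ_cargo/τ_loaded alongside it. If R is 1.5, your original calculation would make that fold change 50% larger.
4. Leave the loaded durations uncorrected, and state your slip detection limit.

The evidence for this effect is limited, and the rebinding is inferred. You can check it with shorter DNA or higher salt, either of which should move R toward 1.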